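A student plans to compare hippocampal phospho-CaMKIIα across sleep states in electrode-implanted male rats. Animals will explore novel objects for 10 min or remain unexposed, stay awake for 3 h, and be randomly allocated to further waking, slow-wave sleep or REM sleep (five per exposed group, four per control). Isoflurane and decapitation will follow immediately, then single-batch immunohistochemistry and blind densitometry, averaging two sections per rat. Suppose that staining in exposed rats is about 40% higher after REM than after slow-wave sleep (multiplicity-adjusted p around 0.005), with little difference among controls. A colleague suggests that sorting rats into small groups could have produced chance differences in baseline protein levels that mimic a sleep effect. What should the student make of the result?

Let's imagine this result turns out to be wrong and work backwards. Could we have put naturally high-staining rats in the REM group? With five per group that can happen, but allocation was random, so this is exactly the accident our p-value accounts for. Provided we counted rats as the units, as averaging the sections implies, chance would produce a gap this convincing only about once in 200 experiments. Small groups make the 40% imprecise, and perhaps generous, but add no hidden bias.

Now we look for a step that blinding and single-batch staining cannot see. The best candidate lies between the last sleep recording and fixation, because CaMKII phosphorylation can change within minutes of arousal, anaesthesia or ischaemia. To fool us, though, that change must differ substantially between REM and slow-wave sleep. Every rat gets the same immediate procedure, and the unexposed rats pass through the same states with little difference. We would need an artefact specific to both sleep state and exploration three hours earlier. That is possible, but a shared disturbance would more probably blur the contrast than create it.

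So we should take the result as good evidence that, after novel experience, hippocampal phospho-CaMKIIα staining is higher following REM than following slow-wave sleep. The colleague's concern doesn't overturn it. We would report the difference with its confidence interval, and test the exposure-by-state interaction directly before stating that the effect depends on experience.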